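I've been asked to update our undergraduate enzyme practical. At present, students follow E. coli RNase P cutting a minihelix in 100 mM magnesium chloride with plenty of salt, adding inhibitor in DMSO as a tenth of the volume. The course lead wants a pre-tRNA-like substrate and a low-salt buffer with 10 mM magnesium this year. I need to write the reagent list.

I can't just copy the DMSO over, or even the students' uninhibited tubes may barely react. Tolerance can drop from roughly 30% in the old kind of mixture to roughly 2% in the new kind, despite the identical enzyme. Those limits aren't universal, so I'll try 0 to 10% DMSO in the new recipe and divide each initial rate by the rate without solvent. If the ratio at 10% is well below one, I'll make the inhibitor up from powder in PEG 200, checking that it dissolves and that PEG passes the same test.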